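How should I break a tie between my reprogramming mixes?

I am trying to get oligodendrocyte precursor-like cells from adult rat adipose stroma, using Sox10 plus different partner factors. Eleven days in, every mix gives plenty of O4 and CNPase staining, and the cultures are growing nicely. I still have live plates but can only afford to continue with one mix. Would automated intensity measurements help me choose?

Staining like yours comes from two sources that require no conversion. The stromal cells bring their own CNPase, along with O1 and some MBP and MOG. Then Sox10, common to all your mixes, switches on O4 and promotes division even in cells that stay flat. Measuring those signals more precisely will not identify a winner.

Switch to myelin-associated glycoprotein (MAG). It sounds too late a marker for precursors, but here it arrives early, and unmodified stroma lacks it. Also, discard nothing yet, because even a good mix takes three to four weeks to yield its first converted cells.

Leave the transgenes on and fix around days 28 and 42. Define MAG positivity using empty-vector wells, and run Sox10 by itself as your baseline. Accept a cell only if it has MAG, a compact body and branching processes. Photograph whole wells, since colonies will be scarce, and choose by accepted cells per hundred intact nuclei. Record colony numbers, as overgrowth can raise that figure.

The O4 overcount has only been described qualitatively, by one group. Staining sibling Sox10-only wells for each marker will show how much it matters for you.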